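Iodine coupling is meant to join a thiourea and an amine into a guanidine. With secondary amines, the base tetramethylpiperidine steals some of the reactive intermediate, so an ingredient added to assist the reaction lowers its yield.

In reconstituted yeast DNA repair, a polymerase makes background product with the help of a sliding clamp. A mismatch sensor nearly abolishes that product once it outnumbers the clamp, possibly by occupying it. Both cases suggest two claimants on one scarce partner.

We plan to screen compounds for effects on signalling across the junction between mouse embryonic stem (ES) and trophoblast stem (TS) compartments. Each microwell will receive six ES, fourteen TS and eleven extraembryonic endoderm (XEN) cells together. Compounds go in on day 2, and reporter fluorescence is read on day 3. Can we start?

Match the parts:

- Scarce partner: intermediate, clamp, ES surface.
- Intended user: amine, polymerase, TS.
- Rival: base, sensor, XEN.

The junction may never form, making active compounds look ineffective. XEN supplies the coat, so it needs rationing rather than replacement.

XEN sticks to ES more firmly than TS does. Around ten XEN cells can wall off ES during the first day, whereas around five let TS attach. Evidence from different labs is mixed, so before screening, compare four, five and eleven with other numbers fixed. Stain the three lineages on days 1 and 3, choose a dose giving contact and a common coat, and read the reporter only in correctly arranged structures.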